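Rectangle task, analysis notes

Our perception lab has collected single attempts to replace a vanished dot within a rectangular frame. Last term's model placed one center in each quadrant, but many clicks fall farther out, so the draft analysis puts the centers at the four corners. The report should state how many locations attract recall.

1. Treat four as imposed and possibly too low, because relocating centers never tests their number.
2. Start 500 random dots and give each response to a fresh participant as the next target, so weak shared biases accumulate.
3. Continue for about 20 rounds, or longer until the distribution settles.
4. Map the endpoints with Gaussian kernels 0.025 of image size wide, which preserves graded regions along edges and near corners.
5. Keep peaks that persist across half-samples and kernel widths. Report smoothing and viewing time, since both affect the count.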